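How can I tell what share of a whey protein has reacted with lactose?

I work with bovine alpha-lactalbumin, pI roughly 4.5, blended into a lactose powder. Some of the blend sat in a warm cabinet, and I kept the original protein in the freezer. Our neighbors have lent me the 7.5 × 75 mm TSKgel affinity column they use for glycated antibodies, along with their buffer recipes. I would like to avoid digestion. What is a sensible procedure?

Assuming that is a Boronate-5PW, borrow the column but make your own buffers. Standard recipes often contain 250 mM ammonium acetate, sometimes with magnesium chloride. Antibodies may benefit from salt, but an acidic protein can respond by sticking without any attached sugar, and you would count all of that as glycation.

1. Pass the freezer and cabinet samples through size exclusion to remove free lactose and small UV absorbers.
2. Make buffer A from 7.71 g/L ammonium acetate (100 mM), brought to pH 8.6 with NaOH. Leave out all other salts.
3. Make buffer B as A containing 72.9 g/L sorbitol (400 mM). Skimping here can strand protein and give a low result.
4. At 40 °C and 0.8 mL/min, run A for 6 minutes, B for 10 and 100 mM acetic acid for 5. Re-equilibrate in A.
5. Spend most of your effort on a salt series. Inject both samples repeatedly at, say, 50, 100, 150 and 250 mM ammonium acetate. Pick the level where the freezer sample binds least and injections still agree.
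6. Try stronger sorbitol to make sure the eluted peak has stopped growing.
7. Subtract a blank from each 280 nm trace, then divide the bound area by the sum of the bound and flow-through areas. Quote this apparent fraction for both samples.

Less salt will shrink the cabinet sample's bound peak too, so get intact masses on both fractions. Each lactose adds 324 Da. Go back up in salt only if plenty of modified protein runs through. Also look for retained species without lactose, because heat damage can create binders that no control subtraction will remove. Bear in mind that your original protein may already carry lactose from dairy processing.

These conditions were developed for one fungal enzyme on one column type, so the mass check is your evidence that they suit whey protein.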